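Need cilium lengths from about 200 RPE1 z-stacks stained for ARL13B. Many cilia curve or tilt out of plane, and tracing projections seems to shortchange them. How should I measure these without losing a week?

Use CiliaQ, a free set of Fiji plugins that segments cilia and measures their length in 3D in batches. Projections do shorten tilted cilia, by about 30% at 45 degrees. Allow a day for setup and another for running and checking.

First confirm the voxel dimensions in Image Properties, since a wrong z-step corrupts every tilted length. Steps of about 0.2 to 0.3 µm are ideal, while much more than 0.5 µm makes short, steep cilia unreliable.

Choose five to ten stacks spanning your conditions and tune segmentation in CiliaQ Preparator, trying light smoothing with Renyi entropy or hysteresis thresholding. Then run everything with the same settings, excluding tiny specks and cilia touching the stack borders. Review the masks blind to condition and repair gaps or merged cilia in CiliaQ Editor. Watch for patchy ARL13B splitting one cilium in two, especially if your treatment changes its intensity.

Validate against 20 to 30 cilia traced in 3D with Fiji's SNT plugin. Axial blur inflates near-vertical cilia, so check that orientation is similar across conditions.

If segmentation fails, semiautomatic SNT tracing of 30 to 50 randomly chosen cilia per condition per replicate is manageable. For straight, tilted cilia, the square root of projected length squared plus height squared is enough. Either way, run statistics on replicate means.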